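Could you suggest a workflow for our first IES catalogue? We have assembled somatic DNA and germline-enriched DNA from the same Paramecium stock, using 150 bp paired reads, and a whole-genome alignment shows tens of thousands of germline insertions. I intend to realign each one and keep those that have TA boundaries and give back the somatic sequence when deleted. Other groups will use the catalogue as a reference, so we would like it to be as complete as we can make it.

Your filter will find most IESs, but save everything it rejects. When two IESs have just a few retained bases between them, the aligner merges them into one gap. Deleting from the first TA to the last also takes out the spacer and a TA that should remain, so the check generally fails and you lose two real elements. I would proceed as follows.

1. Run your filter, trying every equivalent placement of each gap. The insertions that pass form your confident set.
2. Separately, map the germline-enriched reads to the somatic assembly and call positions where unusually many alignments end. Leave TA out of the criteria so that it can serve as a quality check. Nearly all good sites should have one.
3. Compare the lists. Wherever only the reads give a site, recover the rejected insertion or assemble the region locally.
4. Test these segments and the other rejects as pairs, which is the essential addition to your plan. Find two neighbouring TAs at the somatic junction, then search within the germline segment for two TAs enclosing the same spacer. Try spacers from one base up to the shortest distance your aligner reliably resolves.
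5. Record two IESs if each part is TA-bounded, each reaches your confident minimum (about 26 bp, counting one TA), their lengths add up to the net insertion, and deleting both gives the exact somatic sequence. Flag sites with several solutions.
6. Require reads across the spacer and outer junctions, because AT-rich DNA readily produces accidental matches. Amplify and sequence some discordant sites from a separate DNA preparation, since the splitting procedure has not been benchmarked.

Finally, check your recovery of previously cloned IESs, bearing in mind that a small set may include no close pairs. Treat IESs nested within others separately, as finding them takes excision intermediates or a line that retains the outer element.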